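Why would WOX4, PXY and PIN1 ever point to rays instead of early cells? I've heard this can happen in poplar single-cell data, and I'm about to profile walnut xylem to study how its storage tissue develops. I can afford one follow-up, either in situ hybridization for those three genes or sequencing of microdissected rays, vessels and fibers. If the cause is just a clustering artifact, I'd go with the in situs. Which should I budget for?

The cause is unknown, and labs don't all see the swap. Rays might express those genes themselves, or the cluster might include true cambial cells such as ray initials. Under the first possibility, probes for the same genes could mislead you too, so choose microdissection, which identifies cells by anatomy.

Meanwhile, check your walnut cluster's photosynthesis and meristem-initiation scores against the others. Photosynthesis alone suggests rays, where rooting could flip the lineage, while the opposite pattern supports a candidate origin. Then correlate your cells with the dissected whole transcriptomes before setting a direction.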